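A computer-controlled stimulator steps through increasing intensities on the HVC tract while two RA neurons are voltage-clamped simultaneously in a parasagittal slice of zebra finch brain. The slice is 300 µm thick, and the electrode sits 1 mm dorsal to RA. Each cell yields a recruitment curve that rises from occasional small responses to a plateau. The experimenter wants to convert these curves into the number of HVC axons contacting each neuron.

Suppose a neuron has N inputs of mean current q, and a fraction f remain continuous with the stimulation site. With linear summation, the plateau is

I_max = fNq.

Estimate q from successes at 25–75% failures, and confirm I_max by tripling the stimulus. Their ratio, I_max/q, gives fN, a lower bound. Finer intensity steps cannot restore f, which was set during slicing.

A straight axon inclined at θ to a slice of thickness t exits within

L = t/tan θ.

For t = 300 µm and θ = 26°, L is about 600 µm, short of the electrode. Having HVC and RA equally far from the midline does not make θ zero, because endpoints do not fix the route.

To raise f, rotate the cut toward the fibers by mounting each hemisphere dorsal side down on a roughly 26° ramp. This value is weakly documented, so test it against the other hemisphere cut flat. If N and q match,

f_tilted/f_flat = I_max,tilted/I_max,flat.

The plane with the higher average plateau therefore preserves more connections and should be used throughout.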